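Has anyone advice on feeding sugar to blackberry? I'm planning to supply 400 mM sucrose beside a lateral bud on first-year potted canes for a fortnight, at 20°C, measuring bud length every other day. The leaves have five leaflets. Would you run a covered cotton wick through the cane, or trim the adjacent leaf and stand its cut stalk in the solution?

**Best answer:** Your first option puts a stretch of wet fiber between a rich solution and its recipient. Anywhere that happens, water can escape from the large surface and leave dissolved material behind, so less arrives than was dispensed. Here the cotton could retain sucrose meant for the cane, and short buds would then pass for evidence that blackberry responds poorly to sugar.

In rose, solutions of 300 mM or more can crystallize on wicks despite protection from drying, probably because they still evaporate a little. Feeding through a cut leaf rachis gets around this without reducing the dose. For blackberry in your room, both the failure and the fix need confirming, since the threshold probably shifts with humidity and sealing, and uptake may differ between species.

I would keep 400 mM (137 g/L) and pilot the leaf route on a few canes. Blackberry leaflets radiate from one point, so use the petiole in place of a rachis. Submerge it immediately after cutting in a supported 1.5 mL tube, which should then lose weight faster than a matching tube with no plant. Refill to keep the end covered, and after a week, or sooner if uptake stops, take off 0.5 cm and resubmerge it.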